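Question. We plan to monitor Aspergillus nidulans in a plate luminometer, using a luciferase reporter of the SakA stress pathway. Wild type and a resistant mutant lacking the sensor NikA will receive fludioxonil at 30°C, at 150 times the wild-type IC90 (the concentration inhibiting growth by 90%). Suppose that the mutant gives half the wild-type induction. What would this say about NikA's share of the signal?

Model answer. A total is being measured after one contributor has been withdrawn. Anything that can stand in for that contributor shrinks its apparent share, and may do so only under certain assay conditions. Thus gently opened, non-replicating HIV particles make DNA without an added stabiliser that they otherwise need, possibly because residual membrane substitutes.

The light here would show that some induction is possible without NikA. It wouldn't establish that NikA normally supplies half, since at lower concentrations it might supply everything.

Drug-resistant sensor mutants can respond to doses far beyond those that stop growth. In A. fumigatus, an unexplained bypass appears at 100 times the IC90, although the sensor is required at 1 and 10 times. Suspect the same here, and test both strains at all three multiples, each against its own vehicle. Confirm with SakA phosphorylation, and assess NikA's contribution at the lowest doses giving clear wild-type induction.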